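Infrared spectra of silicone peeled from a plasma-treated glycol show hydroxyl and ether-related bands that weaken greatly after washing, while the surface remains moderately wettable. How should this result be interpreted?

The likeliest interpretation is that washing removed loose glycol and left a thin, more firmly held layer of glycol-derived material. Plasma crosslinks only the top of the liquid, so freshly peeled silicone carries both that skin and unreacted or lightly reacted liquid. The soluble material probably supplied most of the original hydroxyl and ether signal.

Weak bands and persistent wettability are compatible because the measurements probe different depths. ATR infrared samples roughly a micrometre, whereas contact angle responds to about the outermost nanometre. A film a few nanometres thick can therefore control wetting while barely registering in the spectrum. Moderate wettability suggests that some silicone is exposed, or that the plasma destroyed part of the glycol's ether character. It does not establish covalent grafting, since an insoluble or entangled film would also survive washing.

Two alternatives deserve checking. Washing may be incomplete, in which case further washes will keep raising the water angle towards the roughly 110° of plain silicone. Alternatively, the skin may have transferred incompletely or partly detached, which would give large variations between spots and perhaps visible edges under a microscope. On liquid polyethylene glycol (PEG), transfer tends to fail at depths above roughly 50 μm, probably because the skin's wrinkles cannot rest on the dish floor to support the silicone.

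The quickest test is to wash repeatedly in water, dry thoroughly and measure advancing and receding angles at several positions each time. Compare with plain silicone and, if it can be cast, silicone cured against untreated glycol. A uniform plateau below both controls supports a retained coating. Keep sample ages equal, because silicone recovers its hydrophobicity in air. If the angles are scattered or keep climbing, thin the liquid before trying a longer plasma exposure. Drain the dish inverted and weigh what remains, aiming for 20 to 30 μm of PEG (2.2 to 3.4 mg/cm²). For other glycols, test several depths.

For the spectra, normalise to the silicone band near 1260 cm⁻¹ and look near 2870 and 3400 cm⁻¹, since siloxane absorption overlaps the ether band near 1100 cm⁻¹. A germanium crystal gives shallower sampling. The best confirmation is XPS, where a carbon component near 286.5 eV and reduced silicon after washing would show that glycol-derived material remains.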